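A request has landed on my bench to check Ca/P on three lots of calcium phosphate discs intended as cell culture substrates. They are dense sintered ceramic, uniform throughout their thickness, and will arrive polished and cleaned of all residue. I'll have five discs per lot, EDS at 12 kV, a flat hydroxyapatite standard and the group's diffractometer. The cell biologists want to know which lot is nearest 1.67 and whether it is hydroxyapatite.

Picking the ratio nearest 1.67 makes me think of anodized coatings on titanium. Those grown on grade 4 metal in orange-juice electrolytes can read several tenths higher from the top than in polished section, enough to change the winner. Blending of different depths might explain that, or calcium-rich residue that polishing removes. The cause is unsettled.

Neither possibility applies to these discs. They have the same composition at every depth, and their faces are already polished and clean. Cutting one would only expose an equivalent surface, so ordinary face-on EDS is appropriate.

Here is my order of work.

1. I'll collect XRD patterns from each lot before putting anything on the surfaces. A ratio near 1.67 doesn't identify a phase, so the patterns will answer the hydroxyapatite question.

2. Wearing gloves, I'll mount the discs level with their polished sides up. The ceramic is insulating, so discs and standard get the same thin carbon coat and a conductive path to the stub.

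3. I'll measure the standard at 12 kV. If it comes out far from 1.67, I'll recalibrate before touching the samples.

4. Keeping voltage, working distance and counting time fixed, I'll collect spectra from five well-separated areas on each disc, away from edges and scratches.

5. For each area I'll divide atomic percent calcium by atomic percent phosphorus, making sure the software hasn't exported weight percent.

6. I'll average the areas within each disc, then calculate each lot's mean and standard deviation across discs. Lots that can't be separated given that scatter will be reported as tied.

I don't need the saw. I'll measure the faces as supplied and recommend the lot closest to 1.67 among those that XRD identifies as hydroxyapatite.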